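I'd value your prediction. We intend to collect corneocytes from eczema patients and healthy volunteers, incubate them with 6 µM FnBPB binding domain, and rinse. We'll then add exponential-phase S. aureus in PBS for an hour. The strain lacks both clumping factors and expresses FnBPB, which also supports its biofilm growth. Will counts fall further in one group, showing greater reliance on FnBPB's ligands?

You'd be competing an adhesin against itself, and this one also helps bacteria accumulate on each other. A self-associating competitor may simply exchange attachment to the host for attachment to the competitor.

On healthy corneocytes, the limited evidence says to expect clumps and little or no fall, even without added zinc. Possibly the bound domain grips FnBPB on the bacteria. Eczema cells expose extra corneodesmosin, so I can't predict that group. Either group could appear independent of ligands that it really uses.

Base the comparison on ClfB's binding domain, which shares loricrin with FnBPB and does inhibit on healthy cells. Pilot at least three donors per group, dividing each sample among buffer, ClfB, FnBPB and nonbinding ClfA, with all domains at 6 µM. Record aggregation along with total counts, and don't treat an unchanged total with new clumps as evidence against ligand involvement.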